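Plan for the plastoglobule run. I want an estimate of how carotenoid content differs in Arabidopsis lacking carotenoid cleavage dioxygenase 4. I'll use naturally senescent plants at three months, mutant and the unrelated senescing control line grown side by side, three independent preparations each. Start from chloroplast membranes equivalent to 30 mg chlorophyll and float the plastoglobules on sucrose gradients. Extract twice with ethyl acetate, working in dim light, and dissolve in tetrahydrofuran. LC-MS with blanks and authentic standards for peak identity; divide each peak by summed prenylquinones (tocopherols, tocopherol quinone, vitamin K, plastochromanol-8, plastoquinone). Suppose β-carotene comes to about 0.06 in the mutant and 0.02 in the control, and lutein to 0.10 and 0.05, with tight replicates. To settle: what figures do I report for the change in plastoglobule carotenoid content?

Gradient recovery will vary between preparations, and dividing by prenylquinones from the same extract cancels that. Could the denominator itself create the difference? It would have to be two to three times lower per unit of plastoglobule material in the mutant. These compounds do accumulate during senescence, but both lines are senescing side by side, the sum spans several abundant lipids, and CCD4 cleaves carotenoids, so I have no reason to expect a fall that large. A denominator shift alone would also scale both pigments equally, whereas they rise by different factors.

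Each compound's MS response factor cancels when comparing lines, so fold changes are usable even though the peak ratios aren't mass fractions. The arithmetic is 0.06/0.02 = 3 for β-carotene and 0.10/0.05 = 2 for lutein.

I'll name the control line, give the spread across the three preparations, and report that, relative to total prenylquinones, mutant plastoglobules contain about three times as much β-carotene and twice as much lutein as those of the senescing control.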